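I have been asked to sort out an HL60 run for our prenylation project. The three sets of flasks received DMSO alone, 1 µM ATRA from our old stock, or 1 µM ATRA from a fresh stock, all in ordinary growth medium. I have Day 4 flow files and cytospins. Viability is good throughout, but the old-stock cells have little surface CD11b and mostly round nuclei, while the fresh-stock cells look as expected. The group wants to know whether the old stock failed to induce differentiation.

Most people would compare surface CD11b across the flasks and use the slides as support. Is there any reason I shouldn't?

Those two readouts can fail together when HL60 cells are kept in L-778,123. That prenylation inhibitor suppresses nuclear lobulation and surface CD11b, the latter probably through impaired vesicle trafficking, while granulocytic genes still switch on. With such cultures I would decide from mRNA, then confirm that surface markers and respiratory burst develop after a 24-hour exposure and washout.

These flasks, however, received only ATRA or DMSO. They belong to a prenylation project, but nobody added an inhibitor, so I can take the staining at face value.

I will gate on live single cells, set the positive boundary with a staining control, and compare percent CD11b-positive and median fluorescence against DMSO. I will score the cytospins with their labels covered. The fresh stock shows that the cells can respond and the antibody works. If the replicates agree, I will report poor induction by the old stock and replace it.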